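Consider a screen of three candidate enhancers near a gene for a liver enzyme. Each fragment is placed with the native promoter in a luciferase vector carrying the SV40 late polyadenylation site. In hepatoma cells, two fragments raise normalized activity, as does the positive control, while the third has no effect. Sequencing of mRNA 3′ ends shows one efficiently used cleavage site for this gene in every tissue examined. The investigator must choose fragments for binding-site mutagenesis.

A flat result needs extra care when a gene has alternative 3′UTRs, because an enhancer may improve cleavage at a weak proximal site, an effect that the strong SV40 site conceals. This gene has a single efficient site, so the standard assay is appropriate and the vector needs no alteration. Divide each fragment's normalized activity by that of the promoter alone, and check agreement across independent transfections. Take the two active fragments forward, and record the third as showing no detectable transcriptional enhancement in these cells.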